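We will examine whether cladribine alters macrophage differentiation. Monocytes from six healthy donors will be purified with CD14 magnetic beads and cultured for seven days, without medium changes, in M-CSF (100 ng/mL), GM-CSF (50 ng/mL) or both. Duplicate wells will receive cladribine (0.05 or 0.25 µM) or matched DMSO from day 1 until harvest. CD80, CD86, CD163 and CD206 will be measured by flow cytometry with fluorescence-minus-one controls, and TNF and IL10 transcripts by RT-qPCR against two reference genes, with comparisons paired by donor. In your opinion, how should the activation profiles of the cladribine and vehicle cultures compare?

Monocytes efficiently phosphorylate cladribine, which can kill them even without cell division. Roughly six days at 0.05–0.25 µM could therefore cause substantial death, particularly at the higher dose, and protection by M-CSF and GM-CSF may differ. The plan includes neither cell counts nor a viability stain. Selective survival could shift both markers and transcripts, while dying cells bind antibodies nonspecifically. Fluorescence-minus-one controls and reference genes correct neither problem. Add live-cell gating, absolute counts including floating cells, an early apoptosis measurement and a dose confirmed to be nonlethal.

The profiles may well differ, especially at 0.25 µM, but the direction is uncertain, and this design cannot distinguish altered differentiation from selective killing.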